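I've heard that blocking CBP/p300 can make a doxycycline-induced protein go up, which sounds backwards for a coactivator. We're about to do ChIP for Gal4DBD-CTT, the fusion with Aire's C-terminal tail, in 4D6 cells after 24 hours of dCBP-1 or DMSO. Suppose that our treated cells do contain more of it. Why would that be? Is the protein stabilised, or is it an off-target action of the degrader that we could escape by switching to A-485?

You heard correctly for this construct. In 4D6 cells, a day of dCBP-1 leaves slightly more Gal4DBD-CTT, even though the fusion's reporter output declines. The mechanism is unresolved, so I wouldn't attribute it to stabilisation or any other particular cause. It isn't a quirk of the degrader, because a day of A-485 raises the fusion too. Switching compounds won't get you out of it.

You can handle the rise without explaining it. Additional fusion might offset a binding defect, which is possible but unconfirmed, and a ChIP spike-in does nothing to correct for abundance.

Take triplicates of both arms through your precise ChIP schedule at equal doxycycline. Quantify the fusion on blots of whole-cell SDS lysates and nuclear fractions, and check CBP/p300 loss alongside. The whole-cell result separates a true gain from altered extraction or localisation. Should the levels match, retain equal doses. If the treated cells have more, stay with dCBP-1, step their doxycycline down until they match the DMSO cells, and do the ChIP at that dose.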